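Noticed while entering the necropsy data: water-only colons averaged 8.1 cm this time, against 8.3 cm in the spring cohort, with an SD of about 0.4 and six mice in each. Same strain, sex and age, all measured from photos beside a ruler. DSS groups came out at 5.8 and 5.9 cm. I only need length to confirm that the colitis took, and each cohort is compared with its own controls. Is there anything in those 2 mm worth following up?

No, there's nothing to follow up. With an SD of 0.4 cm and six mice per group, the standard error of the difference is about 2.3 mm, so a 2 mm gap is ordinary sampling variation. Simply laying a colon out differently can change it that much.

DSS shortened the colons by over 2 cm, nearly 30%, in both cohorts, so the colitis clearly took. Carry on entering the data and compare each cohort with its own controls as planned.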